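# Choosing substrate concentrations for a molecular-beacon ligase assay

When measuring a DNA ligase's Km and kcat with a nicked TAMRA/DABCYL beacon, expect the fluorescence rise to lag from roughly 300 nM beacon upward, so that apparent rates fall as substrate increases. This rests on bench experience with one beacon and one bacterial ligase, so let your own check set the cutoff. Whether other beacons, ligases or plate readers behave this way is not established.

The downturn belongs to the beacon assay: expect no inhibition up to about 1,200 nM when the same nicked sequence, without the beacon's labels, is assayed by gel. Beacon molecules may quench one another, but that has not been shown. The labels or an impurity could instead be slowing ligation.

The usual series extending to ten times Km can therefore mislead. Fitting the affected points pulls Km and kcat down, while adding a substrate-inhibition term gives a misleading Ki. A fixed 300 nM beacon remains workable for relative comparisons, such as a salt profile.

For an ATP-dependent ligase, start with 1 nM enzyme, 0.1 mM ATP and 10 mM MgCl2, and read every 5 seconds to catch any lag. Nicked beacon fluoresces appreciably, so calibrate with enzyme-free dilutions of both nicked and sealed beacon. Make the sealed standard with one continuous strand replacing the two short ones. Take calibration slopes (fluorescence per nM) where the standards are linear, then calculate:

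v = initial fluorescence slope / (sealed calibration slope − nicked calibration slope)

To check your range, run 100, 225, 300, 600 and 1,200 nM beacon beside both standards.

- With linear standards and no lag or downturn, keep the usual full range.
- Otherwise, measure early product amounts by urea gel, using quencher-free substrate. If gel rates hold up, fit only below the affected concentrations. If they also fall, consider real inhibition.

For the gel, product amount means fraction ligated × substrate concentration, since the fraction alone falls with ordinary saturation.

Fit the retained points to v = Vmax[S]/(Km + [S]) and calculate kcat = Vmax/[E]. Restricting the range is workable, but is not proven to give accurate constants, because milder distortion below the cutoff could still lower both. A series ending at twice Km also reaches only two-thirds of Vmax, leaving kcat extrapolated. If Km approaches your cutoff, gel time courses are the first thing to try.

If you cannot run the check, use about 10–225 nM beacon, exclude concentrations whose traces lag, and report apparent constants without a substrate-inhibition term.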